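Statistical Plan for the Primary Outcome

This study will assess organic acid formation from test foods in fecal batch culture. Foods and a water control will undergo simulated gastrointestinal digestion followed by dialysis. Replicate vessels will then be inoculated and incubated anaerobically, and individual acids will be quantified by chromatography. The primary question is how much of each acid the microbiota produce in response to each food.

The outcome will be ΔC(food) − ΔC(control), where ΔC is a vessel's final concentration minus its concentration at time zero. Every vessel will be sampled directly after inoculation, with supernatants promptly separated and frozen. No food will be assigned another's baseline. This is necessary because extensively dialyzed digests can still contribute acids that the control lacks. An endpoint comparison would count that contribution as microbial output and could conceal a decline. Because the extent of carryover is poorly established, measured baselines will accompany all estimates of net change and their uncertainty.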